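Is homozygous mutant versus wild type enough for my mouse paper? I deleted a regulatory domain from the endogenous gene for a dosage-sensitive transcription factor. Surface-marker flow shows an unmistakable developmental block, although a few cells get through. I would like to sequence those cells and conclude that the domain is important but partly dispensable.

You cannot tell until you measure the protein. Deletion can raise it two- to threefold, and those cells might get through only because of the excess. Start breeding deletion-over-null mice now, keeping null heterozygotes as dosage controls. Stain matched stages intracellularly for a retained region, then calculate (mutant − null)/(wild type − null) from geometric means. Phenotype both homozygous and deletion-over-null mice, and build your wild-type comparison around whichever scores closest to one. The precedent is only one factor, but an unmistakable block does not rule out compensation in yours.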